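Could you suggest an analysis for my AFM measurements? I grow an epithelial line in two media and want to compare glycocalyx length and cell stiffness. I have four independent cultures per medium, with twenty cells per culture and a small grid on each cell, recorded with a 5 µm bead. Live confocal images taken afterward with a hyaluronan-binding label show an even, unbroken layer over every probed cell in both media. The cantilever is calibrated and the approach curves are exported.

You can use the ordinary brush analysis and average the results. That becomes misleading when a surface mixes covered and bare sites, as excised arteries do, because bare cells return a false short length and a high modulus. Such curves have to be classified first. Your images show a continuous layer on every cell you measured, so there is no bare population to separate.

1. Subtract the baseline from each approach curve and multiply deflection d by the spring constant to obtain force F. Let piezo position Z increase toward the sample.

2. Near maximum load, where the coat is mostly compressed, fit F = (16/9)E√R δ^(3/2). Here δ is cell indentation and R is your bead's radius, 2.5 µm. This gives the cell modulus E and contact position Z₀. Shift the fitting window a little to confirm that E is stable.

3. Use that fit to calculate δ at each force, and then find the separation between bead and cell body as h = Z₀ − Z + d + δ.

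4. Fit F = 50k_BT R N^(3/2) L exp(−2πh/L), where k_BT is thermal energy, L is brush length and N is grafting density. Use only 0.2 < h/L < 0.9, updating the window until L settles, and inspect the residuals.

5. Average log L and log E within each cell, and then across the cells of each culture. Convert back to geometric means for presentation.

6. Compare the media using the four cultures in each as your replicates, and give the ratios of length and modulus with confidence intervals.

Do not add a two-cluster fit, since it would divide even a uniform population and produce a meaningless covered fraction. With your cells, a lower L in one medium can be read as a shorter coat.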